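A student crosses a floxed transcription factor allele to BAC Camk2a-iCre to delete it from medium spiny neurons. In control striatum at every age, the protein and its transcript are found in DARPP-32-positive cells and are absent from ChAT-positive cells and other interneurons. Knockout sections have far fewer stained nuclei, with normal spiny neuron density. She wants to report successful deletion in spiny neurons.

**When would this driver make such a count misleading?**

It also recombines in most striatal cholinergic interneurons. When those cells express the gene, their lost staining can be wrongly credited to projection neurons.

**Could that explain her missing nuclei?**

No. Her cholinergic cells do not express the gene, so recombination there removes no signal.

**How should she proceed?**

She should compare positive nuclei per square millimeter in matched sections from knockouts and Cre-negative littermates, and report the decrease as deletion in surviving spiny neurons.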